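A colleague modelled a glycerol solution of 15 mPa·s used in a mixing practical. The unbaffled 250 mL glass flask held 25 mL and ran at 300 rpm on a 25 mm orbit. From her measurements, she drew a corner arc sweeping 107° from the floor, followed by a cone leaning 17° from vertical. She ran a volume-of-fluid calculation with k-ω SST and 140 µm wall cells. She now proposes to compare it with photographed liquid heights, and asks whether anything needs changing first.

Confirm first that the arc and cone share a direction where they meet. Here they do, because 107° equals 90° plus the 17° cone angle. Trouble arises when the arc stops at 90°, leaving a crease that can seriously lower the crest and put a false shoulder in the tail. Her wall has no crease, so she should keep it and carry out the comparison as proposed.

1. Verify the forcing. The rotating horizontal acceleration is (2πn)²d₀/2, which gives about 12.3 m/s² for five revolutions per second and a 0.025 m orbit. Her turbulence model and cell size are suitable.

2. Extract the outline after the flow has settled. Locate the height where liquid fraction passes through 0.5 at each angle, taking the direction of the centrifugal force as zero.

3. Separate film from bulk by repeating the extraction between about 0.05 and 1 mm from the glass. A liquid this viscous leaves a coating roughly half a millimetre thick, so the nearest curves may be almost flat. She should use the shape that stabilises farther in.

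4. Judge three regions individually. A crest equal to the photographed one, or up to 3 mm beneath it, is normal. The leading edge may arrive about 15° late at this viscosity. The tail deserves the most tolerance, as its boundary with the coating is indistinct.

5. Check the power. The volume integral of viscous and turbulent dissipation should be close to P = ρn³d⁴V^(1/3)(70/Re + 25Re^−0.6 + 1.5Re^−0.2). Use Re = ρnd²/η, with density ρ, dynamic viscosity η, frequency n, maximum inner diameter d and liquid volume V, all in SI units.

Aqueous glycerol is Newtonian, and her settings fall within the range for which this procedure is established, provided the liquid wets the glass and circulates in phase with the shaker. The review requests no changes to her model.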